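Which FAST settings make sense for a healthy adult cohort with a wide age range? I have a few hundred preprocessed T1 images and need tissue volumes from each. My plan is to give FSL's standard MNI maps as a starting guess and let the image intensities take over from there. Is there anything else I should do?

That starting guess can leave a lasting bias toward white matter, and averaging the resulting segmentations into new priors won't erase it. Run FAST prior-free first. Make a template per age decade, bring its members' partial volume maps into that space, and compute a mean for each tissue. Register these back to each member and segment again with `-A` (your maps) and `-a` (the transform). Also set `-P`, because age matching may not help unless the priors reach the final classification. Support is thinner for older adults, so check some against manual labels.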